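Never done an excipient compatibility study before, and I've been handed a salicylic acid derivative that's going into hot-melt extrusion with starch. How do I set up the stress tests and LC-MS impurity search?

Start with a short heat challenge that mimics extrusion, alongside a storage study. Run TGA and DSC first, since salicylates can sublime or degrade near processing temperatures.

Prepare duplicate vials of drug alone, starch alone, a 1:1 blend and your real formulation, including plasticiser.

- Heat sealed vials at the extrusion temperature and 20 °C above for 2, 5 and 15 minutes, dry and at process moisture, using pressure-rated vials.
- Store others at 40 °C and 75% relative humidity, open and closed, for two and four weeks.
- Generate reference degradants with 0.1 M HCl, 0.1 M NaOH and 3% peroxide, aiming for 5 to 20% loss.

Extract with aqueous acetonitrile, checking recovery from unheated blends. Use a C18 column with 5 to 95% acetonitrile and 0.1% formic acid, collecting UV and high-resolution full scans in both polarities.

Look for hydrolysis to salicylic acid (m/z 137.024, negative mode), decarboxylation (loss of 43.990), glucose conjugates (gains of 162.053) and plasticiser esters. Get MS/MS on anything growing faster in blends than in controls, prioritising peaks above 0.1% by UV.

If drug disappears without matching products, digest the residue with amylase, because starch-bound material escapes extraction. Finally, confirm with a small extrusion run, as vials cannot reproduce shear.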